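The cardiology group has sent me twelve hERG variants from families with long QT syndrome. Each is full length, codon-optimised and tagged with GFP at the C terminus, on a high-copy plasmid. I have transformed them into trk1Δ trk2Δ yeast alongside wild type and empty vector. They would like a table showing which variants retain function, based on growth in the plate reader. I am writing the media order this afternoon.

The standard choice would be 1 mM KCl or less, but that suits efficient uptake proteins and is roughly five to ten times too low for hERG. Wild type would stall with the dead alleles, and my table would show twelve apparent failures.

I expect rescue at 5–10 mM, just short of what the host needs to grow unaided, so I will pencil in 7.5 mM. Because other labs' experience is mixed, I will check that with both controls at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM in the final inducing medium, buffered to pH 6.0 without potassium.

After pregrowth at 100 mM and thorough washing, I will seed at OD 0.05 and read for four to five days at room temperature. Rates come from ln(blank-corrected OD) versus time. I will keep the concentration giving wild type its largest reproducible lead over a nearly flat vector.

Each variant also gets a 100 mM well to reveal toxicity. Since the assay's ability to sort patient variants is unestablished, I will add a known inactive allele.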